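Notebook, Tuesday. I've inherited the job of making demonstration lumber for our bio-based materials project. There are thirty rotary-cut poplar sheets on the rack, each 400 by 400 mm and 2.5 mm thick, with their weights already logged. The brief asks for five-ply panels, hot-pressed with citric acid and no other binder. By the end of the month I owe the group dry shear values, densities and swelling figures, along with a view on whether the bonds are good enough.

A shear value comes from loading a joint until it breaks, so mine will reflect how well neighbouring sheets have joined in the press. Hot citric acid esterifies hydroxyl groups in lignin and carbohydrates, making the wood its own adhesive. The surfaces must meet closely.

My instinct would be to spray both sides of every joint, but that invites severe delamination with this binder. The decision that matters most is to have treated wood meet untreated wood at all four joints.

1. I'll pick five smooth, light sheets for even uptake and number them from the bottom.
2. I'll make a 50% aqueous solution. Each treated face needs 134 g/m² × 0.16 m² = 21.4 g, equivalent to about 67 g/m² of acid.
3. I'll spray and mark the tops of sheets one to four, shielding their undersides. Sheet five stays out of the booth.
4. The veneers will dry at 60 °C for six hours.
5. I'll stack them marks upward, grain parallel, with sheet five last.
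6. I'll press at 180 °C, holding 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and 0.5 MPa for 2.5.
7. I'll inspect sawn edges, test dry shear against the 1 N/mm² minimum, and measure density and swelling after a day in water.

I should expect density to rise by about a quarter and soaked thickness by about a tenth. Dark brown joints are normal. If anything separates, I'll look for an inverted sheet or stray spray before considering more acid.

These settings aren't optimised, and the case against two coatings is only qualitative. Either the placement or the doubled dose could be to blame. To find out, I'd need replicate panels with 21.4 g on one face, 10.7 g on each and 21.4 g on each, dried and pressed identically. Any claim about wet strength would need separate testing.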